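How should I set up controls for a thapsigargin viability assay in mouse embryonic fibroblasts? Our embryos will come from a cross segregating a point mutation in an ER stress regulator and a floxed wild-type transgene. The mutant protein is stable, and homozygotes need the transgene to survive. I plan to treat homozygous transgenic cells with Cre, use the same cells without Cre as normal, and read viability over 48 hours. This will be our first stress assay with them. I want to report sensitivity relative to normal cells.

Derive fibroblasts from heterozygous, transgene-carrying littermates and use those, without Cre, as your normal baseline. Include wild-type cells if one endogenous copy may be insufficient.

Your existing pair tells you what removing the transgene changes, but the cells without Cre might already be partial loss-of-function mutants. That would make you underestimate sensitivity. The problem is known in whole mice: transgene-rescued eIF2α S51A homozygotes seem healthy but can die under acute ER stress. Their transgene adds much liver mRNA and little protein, which is the likely, though unproven, reason. Your cultures may be fine, but normal growth and a strong qPCR signal cannot show it.

To check, treat a few independent isolates of rescued homozygous and heterozygous carrier cells in parallel. Follow morphology and an injury marker such as LDH release for all 48 hours, then confirm any match in your viability assay. Repeat this if you change the drug, concentration or exposure time.

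Report the rescued cells as their own group, and calculate sensitivity against the heterozygous carriers.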